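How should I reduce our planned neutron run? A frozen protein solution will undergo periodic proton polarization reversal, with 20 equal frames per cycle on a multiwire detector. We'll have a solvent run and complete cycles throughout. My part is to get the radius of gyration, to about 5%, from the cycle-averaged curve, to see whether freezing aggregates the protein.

When a sample and its recorder follow one clock, a repeating instrumental error can pass for a response. Wire detectors can do this, probably through their readout, adding oscillations below a part in a thousand that corrupt tiny time-dependent signals at low Q.

To do harm, though, that error needs you to compare one part of the cycle with another. You want only the average. Your detector may well oscillate, but departures from the mean sum to zero over complete cycles.

Add all 20 frames and treat them as one static exposure. Apply the usual monitor, transmission and efficiency corrections, subtract the solvent, and fit the Guinier region.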